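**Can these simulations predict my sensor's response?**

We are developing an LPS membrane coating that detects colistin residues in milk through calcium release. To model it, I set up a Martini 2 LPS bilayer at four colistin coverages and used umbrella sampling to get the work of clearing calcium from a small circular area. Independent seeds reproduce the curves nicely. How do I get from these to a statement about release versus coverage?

First establish whether your simulated coating stays fluid as calcium is cleared. With this force field, the sugars, remaining ions and nearby water can set solid, even without drug. Heavier coverage makes them set at gentler depletion, so the curves might predict retention where release is actually favored. Seeds that all solidify will still reproduce one another.

Pick an equal late interval in every window. Average the in-plane positions of calcium, core sugars and headgroup water into three density images, and compute the mean root mean square fluctuation of the lipid A phosphates. Do the same for the bare, unbiased coating. A window has solidified when its images show pinpoints instead of haze, above all for water, and its phosphates move distinctly less than that control's.

Compare work values only over calcium densities where all four coverages are fluid. Should that leave nothing, or the work rise in step with solidification, these data cannot isolate release. Support for this approach is limited, and some ordering by colistin is real, so verify the direction in atomistic simulations before basing a design on it.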